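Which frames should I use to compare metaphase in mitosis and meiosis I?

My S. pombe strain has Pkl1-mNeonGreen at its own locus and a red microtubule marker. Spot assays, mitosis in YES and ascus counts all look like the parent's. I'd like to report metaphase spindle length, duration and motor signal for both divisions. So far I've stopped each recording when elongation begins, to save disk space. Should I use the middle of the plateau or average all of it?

First find out whether your meiotic plateau is normal. Expect some loss of motor function in meiosis I even with those controls. With Pkl1-3×GFP, metaphase runs long and the spindle stays short, while the obvious symptom, protruding microtubules, emerges in anaphase B. Your recordings would end before it appeared. Few constructs have been characterized this way, so yours needs its own check.

Record your strain and its untagged parent once a minute for three to four hours, through spindle disassembly. Include YES mitoses, zygotes and the vegetative cells beside them on the mating pad, which reveal effects of the medium. Twenty or so of each will show big changes.

Look for protrusions by eye, then compare their frequency, spindle length, speed and duration during assembly, plateau and elongation.

If metaphase differs, report its length and timing from the parent. Measure motor signal where the strains agree, probably one minute before the plateau. Use summed stacks and divide the background-corrected green line-scan integral by the red one, noting that native levels could differ.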